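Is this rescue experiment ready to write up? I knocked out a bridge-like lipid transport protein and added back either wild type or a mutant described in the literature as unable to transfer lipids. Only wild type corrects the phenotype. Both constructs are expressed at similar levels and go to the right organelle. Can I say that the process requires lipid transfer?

Only if that exact mutant still tethers membranes. It could reach the right organelle yet fail to grab the second membrane. Limited in vitro evidence suggests that some ATG2A transfer mutants also tether poorly, which would itself lower transfer readings. Unless comparable data exist, titrate purified mutant and wild type, measuring fluorescent liposome capture by bead-bound membranes against a no-protein control. Intact tethering with lost transfer and rescue supports your claim. Otherwise, write that the result is consistent with a transfer requirement, but that impaired tethering remains possible.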